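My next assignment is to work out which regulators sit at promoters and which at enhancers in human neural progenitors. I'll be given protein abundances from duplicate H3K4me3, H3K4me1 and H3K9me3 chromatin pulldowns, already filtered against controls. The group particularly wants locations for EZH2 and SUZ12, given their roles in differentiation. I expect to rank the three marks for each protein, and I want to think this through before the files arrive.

EZH2 and SUZ12 are both PRC2 subunits, which changes how I should read their rankings. That complex can be misplaced by this measurement: in mouse embryonic stem cells, H3K4me1 narrowly outscores H3K4me3 even though it binds promoters. That hasn't been established for differentiated human cells, so I'll look for it in ours.

I'll highlight every Polycomb protein at the outset and add H3K4me3/H3K4me1 columns for each replicate. A rank alone would conceal whether the lead was tiny or large.

Next I need POLR2A and a well-mapped progenitor enhancer factor as landmarks. Similar ratios for those two would send me back to troubleshoot the pulldowns.

Once they separate, I can judge PRC2, counting EZH2 and SUZ12 as a single piece of evidence. A decisive H3K4me3 lead means promoter. A close result or an H3K4me1 lead means I use progenitor ChIP-seq, or hold back the enhancer call if none exists.

For the other regulators, I'll hand over clear winners as calls and list unresolved close scores as ambiguous.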